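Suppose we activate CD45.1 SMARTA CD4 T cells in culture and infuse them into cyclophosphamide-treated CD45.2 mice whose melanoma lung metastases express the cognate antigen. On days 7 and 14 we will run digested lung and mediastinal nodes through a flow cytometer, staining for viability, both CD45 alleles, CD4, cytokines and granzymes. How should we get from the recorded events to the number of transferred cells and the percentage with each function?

Start with what each stain records. CD45.1 records which mouse a cell came from, whereas CD4 records its surface at harvest. In this model the two diverge: a week after transfer, a large fraction of donors lack CD4, more in lung than in draining nodes.

Let N be the number of live donors and f their CD4-negative fraction. A CD4 gate returns N(1 − f), which is an undercount.

Now let p be the frequency of a function among CD4-positive donors and q its frequency among the rest. The overall frequency is (1 − f)p + fq. A CD4 gate reports p, so its error is f(p − q). At one week, fewer negative cells make IFN-γ together with TNF-α or IL-2, so the gate overstates polyfunctionality. At about two weeks, more of them express granzymes A and B, so it understates cytotoxic potential.

Neither f nor q can be learned from inside that gate, and the procedure follows from this.

1. Record the input's purity and CD4 expression, and harvest without CD4 enrichment.
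2. Obtain N from all live CD45.1-positive cells, placing the boundary with mice that received no transfer. This is the step that removes the bias.
3. Split those donors by CD4, taking f from unstimulated samples for each organ and day.
4. Compare CD4 on digested and undigested splenocytes, since enzymes sometimes strip it and would inflate f.
5. Verify that the negative cells carry TCRβ, respond to cognate peptide and lack CD8, B-cell, NK, myeloid and erythroid markers. Permeabilise some to look for internal CD4.
6. Measure p and q for each function, restimulating with peptide for cytokines.

Whether the cells arise by losing CD4 or by outgrowth from the input is unresolved, but the algebra holds either way. Unless f proves negligible, report counts and function for all donors and for each subset.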